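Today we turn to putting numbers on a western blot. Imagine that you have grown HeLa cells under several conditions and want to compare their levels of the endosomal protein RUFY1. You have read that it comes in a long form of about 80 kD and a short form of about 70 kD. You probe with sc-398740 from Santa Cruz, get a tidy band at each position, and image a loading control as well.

A band's position tells you roughly how large a protein is, and many different proteins share any given size. To learn whether a band is your protein, you must take that protein away and see whether the band goes too. Sharpness, reproducibility and linearity cannot settle it, because a cross-reacting protein can offer all three.

With this antibody in HeLa, depleting RUFY1 weakens the 80 kD band and leaves the 70 kD band standing. So, tempting as it is to add them, you should quantify only the upper one. Suppose each gives you a hundred units, and your treatment halves RUFY1. The sum goes from two hundred to a hundred and fifty, and you announce a loss of a quarter when half has gone.

Here is what you do at the bench. Begin by running control lysate next to a knockout, or a knockdown that targets every isoform. Please do include this, since the evidence about this antibody is narrow and your lot may differ. Next, box the upper band, and let neither that box nor your background box touch the lower one. If you cannot separate them, run a gel for longer.

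With bright bands on a dark image, subtract the mean background from the mean band intensity and multiply by the box area. Divide by the loading control, measured the same way. Then divide by the average of your normalized controls on that membrane, and you have a fold change. Treat the knockdown lane identically. If much signal remains, suspect incomplete depletion or something non-specific in your box.

Finally, write “long-isoform RUFY1” on the axis. The long form predominates in HeLa, but in HEK293T it is only about half of the protein. For a total, you need an antibody whose two bands both disappear when RUFY1 does.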